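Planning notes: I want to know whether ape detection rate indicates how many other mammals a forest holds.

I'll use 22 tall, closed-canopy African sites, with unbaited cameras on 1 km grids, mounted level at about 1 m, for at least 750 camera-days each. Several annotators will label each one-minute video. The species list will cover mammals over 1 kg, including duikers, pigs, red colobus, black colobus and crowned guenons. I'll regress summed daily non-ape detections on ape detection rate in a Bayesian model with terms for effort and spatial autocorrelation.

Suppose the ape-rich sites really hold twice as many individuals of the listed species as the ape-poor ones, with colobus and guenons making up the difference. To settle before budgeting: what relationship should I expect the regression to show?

Let's sketch the forest in two layers. Duikers, pigs and travelling apes pass our cameras at 1 m. Red colobus, black colobus and crowned guenons live far overhead and, under a tall, continuous canopy, rarely need to descend. Our summed rate weights each species' abundance by its chance of crossing the camera's view, and for these monkeys that weight is close to zero.

Now we put in rough, illustrative numbers. An ape-poor site has 50 ground mammals and 50 monkeys, while an ape-rich site has 50 and 150. If a monkey is filmed a hundredth as often as a ground mammal, our index moves from 50.5 to 51.5. Abundance doubles, but detections rise about 2%, which would vanish in ordinary variation among 22 sites. Extra camera-days, annotators and spatial terms cannot recover animals that stay above the frame.

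We should expect an essentially flat relationship, with a credible interval probably spanning zero, even though ape-rich sites really hold twice as many mammals. To answer the original question, we need to budget for line-transect monkey counts or canopy cameras. Otherwise, we should restrict both the species list and the conclusion to ground-using mammals.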